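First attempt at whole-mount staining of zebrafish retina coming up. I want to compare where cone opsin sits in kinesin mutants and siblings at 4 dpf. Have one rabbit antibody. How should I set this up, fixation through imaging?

I'd stain mutants and siblings together in one tube and genotype afterwards, so both get identical treatment. Raise them in 0.003% PTU from 24 hpf to block pigment. Fix about 15 per genotype at the same time of day in 4% PFA overnight at 4°C.

Penetration is the main hurdle. Wash, equilibrate in 150 mM Tris pH 9, heat at 70°C for 15 minutes, rinse in water, then treat with acetone for 20 minutes at -20°C. Wash and block for two hours in PBS with 10% goat serum, 1% Triton and 1% DMSO.

Start with primary at 1:200 for three days at 4°C, wash for a day, then add Alexa 568 anti-rabbit at 1:500 with DAPI for two days. Include a no-primary control. Mouse zpr-1 is a useful counterstain for red/green cones.

Wash, clear in 75% glycerol and mount dissected eyes, keeping each body for genotyping. Take confocal stacks at 40x or 63x with 0.5 µm steps and identical, unsaturated settings. Working blind in matched regions, compare the fraction of opsin in outer segments versus cell bodies and pedicles. Count cones too, since degeneration itself mislocalises opsin.

Pilot on spare siblings first. If the central retina stains poorly, switch to 12 µm cryosections, which also let you skip PTU. If cell bodies are blank in both genotypes, opsin in transit may be below detection. Before concluding there's no difference, try tyramide amplification on a parallel set, keeping the Alexa stain for outer segments.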